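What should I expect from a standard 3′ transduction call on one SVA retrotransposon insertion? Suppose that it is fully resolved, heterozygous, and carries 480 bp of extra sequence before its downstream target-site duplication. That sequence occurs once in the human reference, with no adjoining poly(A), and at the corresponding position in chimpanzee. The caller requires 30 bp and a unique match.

Best answer: All-or-nothing filters are worth querying, because they fail on any real case that lacks the feature they test. With SVAs, this one loses transductions as short as about 9 bp, often just the parent's target-site duplication, and those that also match sibling insertions. Those need checking against parental flanks or sorting hit by hit.

Either failure requires a segment that is short or present at several loci. Yours is sixteen times the minimum and has one match, which looks like an original locus, being tail-free and shared with chimpanzee.

Expect a positive call with that locus as its origin. Run the default settings and look upstream for the source SVA as usual. Report the transduction even if you find none, since a source may be rare or lost.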